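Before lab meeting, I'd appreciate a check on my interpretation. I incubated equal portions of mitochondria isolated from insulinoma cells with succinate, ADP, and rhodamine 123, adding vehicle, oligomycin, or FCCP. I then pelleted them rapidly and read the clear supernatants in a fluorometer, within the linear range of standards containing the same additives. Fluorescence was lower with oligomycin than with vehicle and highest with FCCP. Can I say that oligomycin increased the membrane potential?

Yes, the ordinary reading applies. Oligomycin causes trouble when a signal includes light from dye-quenched mitochondria, as whole-cell recordings do, because the organelles can dim without taking up more dye. You spun them out before measuring, so their brightness cannot contribute.

Subtract blanks, convert fluorescence to concentration with your matched standards, and subtract each concentration from the FCCP value to estimate potential-dependent uptake. Compare oligomycin with vehicle within each preparation, then summarize across independent preparations. Greater removal of dye from the medium supports a higher potential.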